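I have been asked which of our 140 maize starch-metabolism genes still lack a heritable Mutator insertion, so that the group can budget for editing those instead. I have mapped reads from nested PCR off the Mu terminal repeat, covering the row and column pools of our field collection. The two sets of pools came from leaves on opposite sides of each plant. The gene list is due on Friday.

Every real insertion I reject could buy an unnecessary edit. Demanding both junctions might lose a quarter, and demanding heterozygote-like counts would lose more, because amplification differs enormously between junctions. Each junction does behave consistently across pools, though. I will therefore sum whichever ends appear, equalize pool totals, and keep sites above background in exactly one row and one column. Opposite leaves should rarely share somatic events. Before declaring any gene empty, I will also genotype its sites shared among several rows and columns. Progeny tests will settle inheritance.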